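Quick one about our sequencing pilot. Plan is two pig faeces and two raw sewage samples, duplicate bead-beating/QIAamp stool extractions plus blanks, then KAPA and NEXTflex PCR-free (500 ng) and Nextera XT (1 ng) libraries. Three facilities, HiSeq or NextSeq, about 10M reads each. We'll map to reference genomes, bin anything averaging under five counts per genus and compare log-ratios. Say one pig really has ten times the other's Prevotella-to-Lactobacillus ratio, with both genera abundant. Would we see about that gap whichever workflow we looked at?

Let's write the measured ratio as the true ratio times a workflow bias. Lactobacillus is harder to lyse than Prevotella, Nextera XT adds tagmentation and PCR preferences, and reference genomes cover the two genera unequally. Each pig's ratio can therefore shift between workflows. But when we divide one pig's ratio by the other's within a workflow, the shared factor cancels.

That cancellation is imperfect if the pigs carry different species with different GC content or recovery. To erase our gap, though, the bias would have to differ about tenfold between two similarly processed faecal samples. A modest residual is much more likely.

What about DNA from kits or other libraries on the run? It could add rare genera, especially with the 1 ng input. But a genus at even 1% of, say, a million mapped reads has 10,000 counts, so contamination would need to supply thousands of reads to that particular genus. Reagent background and index misassignment should be far below that, and the blanks help us check. The five-count binning threshold is also nowhere near these genera.

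So yes, we should see roughly the tenfold gap in every workflow, a difference of about 2.3 in natural log-ratio or 3.3 in log2. We just need to compare the pigs within the same workflow, since using a different kit for each would bring the bias back.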